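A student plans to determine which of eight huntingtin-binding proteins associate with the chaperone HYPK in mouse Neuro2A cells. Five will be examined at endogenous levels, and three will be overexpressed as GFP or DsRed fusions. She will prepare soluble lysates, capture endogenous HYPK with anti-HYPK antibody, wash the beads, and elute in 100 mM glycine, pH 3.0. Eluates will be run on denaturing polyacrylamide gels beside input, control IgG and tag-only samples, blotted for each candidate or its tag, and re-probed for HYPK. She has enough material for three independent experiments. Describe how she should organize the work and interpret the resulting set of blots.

I'll follow a complex from the cell to the blot. At lysis it can stay soluble, dissociate or enter the pellet, which matters for aggregation-prone proteins and overexpressed fusions. During capture and washing, weak partners can be lost, and some material may remain on the beads after glycine elution. These losses mainly weaken negative results. A clear candidate band in the soluble input and good HYPK recovery in the eluate would show that neither was lost wholesale.

Could the precipitation bring down almost anything, given that HYPK is a chaperone? Indiscriminate binding would have to yield bands well above those from control IgG. Sticking to beads or immunoglobulin should appear in that control, while binding through GFP or DsRed should appear in the tag-only precipitation. General stickiness of HYPK itself is possible, but it should also tend to recover abundant free tag, and chaperones are usually selective. I would not expect all eight to score automatically.

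At elution, antibody can accompany the complex and produce bands near 50 and 25 kDa. This matters only for candidates of similar size, and the IgG lane will reveal it. A secondary antibody specific for native IgG would resolve any overlap.

I would have her proceed as planned, splitting each lysate equally between anti-HYPK and control IgG, neutralizing eluates promptly, and running a known input fraction alongside them. Each fusion needs its matching tag-only sample, and a 0.2 micrometer membrane will help retain the small HYPK protein. She should call a candidate associated when a correctly sized band is enriched over the controls in all three experiments, with HYPK recovery confirmed. A candidate present in the input but absent from a successful precipitation is not detectably associated under these conditions. Positives may be direct or indirect partners, and the three fusions demonstrate association only when overexpressed.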